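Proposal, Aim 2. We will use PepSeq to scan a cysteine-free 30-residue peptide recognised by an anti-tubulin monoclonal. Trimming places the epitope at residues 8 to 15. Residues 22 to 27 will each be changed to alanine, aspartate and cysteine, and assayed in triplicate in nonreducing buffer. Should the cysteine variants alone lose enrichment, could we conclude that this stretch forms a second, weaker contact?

Review. The inference assumes that changing a molecule affects its recovery only where the partner touches it. But a capture assay reports on the whole molecule, and a replacement can bring a penalty of its own wherever it is put. Here that replacement is cysteine, so the applicants could report a contact that does not exist.

In PepSeq, a lone cysteine tends to lower enrichment even far from the epitope, despite the hope that dimers would add avidity. Few antibodies have been examined, and disulfide formation is only a plausible explanation. Other flanking replacements can move Z substantially up or down, with no consistent trend by amino acid.

I ask for all 19 substitutions at each position, alongside wild type. Group the flanking variants by the residue introduced, and estimate the penalty as the median ratio of cysteine-variant Z to wild-type Z. Call a position critical only if most substitutions abolish binding, and check that call against the trimming map. Losses confined to cysteine should not be reported as a contact.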